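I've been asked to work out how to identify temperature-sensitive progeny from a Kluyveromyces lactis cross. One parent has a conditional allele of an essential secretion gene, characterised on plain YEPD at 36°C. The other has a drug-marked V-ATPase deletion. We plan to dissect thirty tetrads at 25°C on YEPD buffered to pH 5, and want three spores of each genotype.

Replicating onto more of the same plates would be easiest, but then I'd be inferring genotype from a phenotype established on another medium. The temperature at which a mutant fails can move with the medium. If it rose here, I'd label carriers as wild type.

In Saccharomyces cerevisiae, pH 5 YEPD lets glc7-12 and rsp5-1 grow at 37°C, although either combined with a vma deletion barely grows. With no known mechanism, that is only a reason to check my species and allele.

Before dissecting, I'll spot the conditional parent and wild type on buffered and plain YEPD at 25°C and 36°C. Mutant growth at 36°C on buffered plates alone would indicate suppression. In that case I'll score drug-sensitive spores on plain YEPD. Either way, I'll sequence the allele in the deletion carriers, so that identifying double mutants doesn't depend on how they grow.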